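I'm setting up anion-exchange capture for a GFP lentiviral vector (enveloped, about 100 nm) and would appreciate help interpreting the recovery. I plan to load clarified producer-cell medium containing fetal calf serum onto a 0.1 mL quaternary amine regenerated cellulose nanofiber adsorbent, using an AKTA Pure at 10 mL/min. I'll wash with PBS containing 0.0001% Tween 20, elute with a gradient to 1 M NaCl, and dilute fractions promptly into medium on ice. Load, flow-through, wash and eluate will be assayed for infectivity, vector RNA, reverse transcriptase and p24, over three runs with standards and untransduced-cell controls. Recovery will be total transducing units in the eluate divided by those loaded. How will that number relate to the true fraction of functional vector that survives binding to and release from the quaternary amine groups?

Let's ride along with a particle. At 100 bed volumes per minute, we cross the adsorbent in about 0.6 seconds unless captured. Could we tear or lodge? At 100 nm we experience tiny stress differences across our envelope, the pores are much wider than we are, and serum coats the tubing. Mechanical loss would need to reach tens of percent to mislead, which is unlikely.

Once bound, we wait through loading and washing. The Tween is far too dilute to dissolve our envelope. Longer binding can make release harder, but that belongs to the chemistry being measured.

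Then we meet salt. An hour near 1 M could cost substantial infectivity, but a few minutes followed by cold dilution should cost little. We reach the assay cells in much the state in which we eluted.

So recovery should be a reasonable, probably slightly low, estimate of functional survival through binding and release. If appreciable infectivity appears in the flow-through or wash, we subtract it from the denominator to get survival among bound particles. Comparing infectivity with RNA, reverse transcriptase and p24 recoveries will help distinguish inactivation from retention.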